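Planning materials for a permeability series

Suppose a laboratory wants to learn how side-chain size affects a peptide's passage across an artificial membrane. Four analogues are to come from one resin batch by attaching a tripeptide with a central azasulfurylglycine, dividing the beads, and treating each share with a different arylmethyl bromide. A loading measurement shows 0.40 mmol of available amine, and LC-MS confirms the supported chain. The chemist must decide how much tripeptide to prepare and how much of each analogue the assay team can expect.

A budget based on direct coupling could overestimate the supply several times over. While the sulfonyl-bound hydrazide nitrogen bears hydrogen, the activated tripeptide can fragment, so that most chains gain its N-terminal residue alone. Those chains are permanently short, and extra reagent cannot repair them. The budget must therefore include temporary Fmoc protection of that nitrogen.

Begin with the tert-butyl ester, choosing Alloc for the N-terminus because it withstands piperidine and alkylation. React it with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane, allowing an hour at 0 °C and then 18 hours at ambient temperature. After chromatography, release the acid by a 1.5-hour treatment with equal volumes of TFA and dichloromethane.

Coupling takes 18 hours in DMF with 1.25 equivalents apiece of acid, diisopropylcarbodiimide and HOBt. Acetic anhydride capping comes next, ahead of Fmoc removal by two half-hour exposures to 20% piperidine in DMF. Each share of resin then receives its bromide and 40% aqueous tetraethylammonium hydroxide, both at 3 equivalents, for 18 hours in DMF. Finally, Alloc is removed by two 2-hour treatments with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7) in 3:2 dichloromethane/DMF. A 0.5% sodium diethyldithiocarbamate wash prepares the resin for elongation.

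The coupling requires 0.40 × 1.25 = 0.50 mmol of protected acid. Since protection returns roughly two thirds of the material, prepare at least 0.75 mmol of starting ester. Monoalkylation converts about half to three quarters of the chains, so each 0.10 mmol share offers around 0.05 to 0.075 mmol before other losses.

These estimates rest on a single peptide family. Verify them by LC-MS of cleaved samples after coupling and alkylation before promising quantities. A Kaiser test cannot serve this purpose, because shortened and intact chains both lack free amine.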